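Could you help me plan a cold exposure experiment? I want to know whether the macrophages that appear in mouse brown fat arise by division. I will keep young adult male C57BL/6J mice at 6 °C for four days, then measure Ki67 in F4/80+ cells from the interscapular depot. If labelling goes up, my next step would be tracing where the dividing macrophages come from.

First establish which cells are cycling, using more than F4/80. Under these conditions new macrophages accumulate, but immune proliferation transcripts lie mostly in dendritic cells. The monocyte-derived ones express Adgre1, the F4/80 gene, and probably supply most of the gate's Ki67 signal, though it isn't established that their surface F4/80 is sufficient to put them there.

Use single-cell RNA sequencing to separate dendritic cells (Cd209a, or high Irf8 with Naaa) from macrophages (Folr2/Mrc1 or Trem2/Gpnmb). Overlay Adgre1, Mki67 and Birc5, and credit division to the clusters carrying the latter two. Start tracing once those cells have a name.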